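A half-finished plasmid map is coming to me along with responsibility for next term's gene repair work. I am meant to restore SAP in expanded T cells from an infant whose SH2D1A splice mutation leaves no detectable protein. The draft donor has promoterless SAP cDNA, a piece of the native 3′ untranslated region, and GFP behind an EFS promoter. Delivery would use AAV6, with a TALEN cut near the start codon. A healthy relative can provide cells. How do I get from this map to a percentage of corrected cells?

I should redraw the donor so that SAP and GFP come from one transcript, joined by a P2A peptide, with no internal promoter. The draft would give me a convincing number for a failed repair. In T cells from a patient without SAP, the EFS-GFP arrangement makes about half the cells fluoresce and does not restore the protein.

The native untranslated fragment won't rescue it, because the failure occurs with that ending as well as with a standard polyA signal. Perhaps EFS dampens the native promoter, but that is only a hypothesis, and I don't need to settle it to choose a construct that works.

First comes the map. I will write in an 850 bp left homology arm, codon-optimised SAP cDNA without its stop codon, P2A, GFP, the WPRE expression element, an SV40 polyA and an 850 bp right arm. I must keep the reading frame continuous from SAP through GFP, and make sure EFS is gone.

Next comes the editing, for which AAV6 and the TALEN can stay as planned. I will divide the infant's cells three ways, giving one portion donor and nuclease, one donor only and one nothing. The donor-only portion will reveal any signal that doesn't depend on cutting. The relative's cells will show how much SAP is normal. I won't edit those as a stand-in, since their existing SAP would conceal a failure.

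Then, at about day five, I will stain for intracellular SAP and read it with GFP on the cytometer. In patient T cells this design gives normal SAP levels in nearly half the population, with matching green and SAP-positive fractions. I will report both fractions and the SAP signal per cell.

Any future version with P2A-GFP removed will need its own SAP stain. My first task is to replace the draft and send the P2A map for synthesis.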